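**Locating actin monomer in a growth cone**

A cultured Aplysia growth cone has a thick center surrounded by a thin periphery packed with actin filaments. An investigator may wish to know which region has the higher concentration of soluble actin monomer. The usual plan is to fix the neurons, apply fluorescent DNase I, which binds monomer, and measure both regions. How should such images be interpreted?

Brightness chiefly reflects thickness, so inject fixable 10 kD fluorescent dextran beforehand and express staining relative to it. Even this ratio includes signal that is not soluble monomer. Because DNase I also binds filament pointed ends, one might expect the excess to lie in the periphery. In cultured Aplysia cones the reverse holds: live extraction removes most peripheral staining and leaves a larger residual centrally. The residual therefore does not explain the peripheral enrichment that the ratio reveals.

Measure it with paired coverslips. Fix one and then permeabilize it. Treat the other alive for 3–5 minutes with 1% Triton X-100 in an osmotically matched stabilizing buffer containing phalloidin and Taxol, then wash and fix it. Stain both with 5 µg/mL DNase I, image them alike and subtract background. For each region, calculate:

Residual fraction = mean extracted signal / mean fixed-first signal.

When the fractions are small or equal, use the plain dextran ratio. When they are not, publish them beside it. Before attempting a correction, extend the extraction to test washout and look for overlap with a detergent-resistant mitochondrial marker.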